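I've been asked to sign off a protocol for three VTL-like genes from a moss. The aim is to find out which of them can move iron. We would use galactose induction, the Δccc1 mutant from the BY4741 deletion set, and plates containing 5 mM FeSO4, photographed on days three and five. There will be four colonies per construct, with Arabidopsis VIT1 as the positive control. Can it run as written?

What will the photographs actually record? They will show the growth of one kind of yeast, from which I am meant to infer a property of a protein. Between the two lies all the rest of that cell's physiology, and laboratory strains differ enough that the same small contribution may tip one into growth and leave another stalled.

If that applies here, a blank row in BY4741 would lead me to undercount the moss's iron transporters. Four colonies wouldn't warn me, since they have the same ancestry. Nor would VIT1, which might clear a bar that weaker proteins miss.

For legume VTLs the problem is real: a protein can rescue Δccc1 partially in DY150, from the W303 lineage, and not at all in BY4741. I couldn't have reasoned my way to that direction, and it has no established explanation. The evidence is narrow, so with moss I can only suspect it. Putting the same plasmids into both strains would tell me.

I'll return the protocol with DY150 Δccc1 as the starting strain, and request it with its parent today. Wild-type, empty-vector and VIT1 controls must all move to that background, with plates lacking added iron alongside. Anything that scores negative in BY4741 meanwhile gets recorded as inconclusive and repeated in DY150.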